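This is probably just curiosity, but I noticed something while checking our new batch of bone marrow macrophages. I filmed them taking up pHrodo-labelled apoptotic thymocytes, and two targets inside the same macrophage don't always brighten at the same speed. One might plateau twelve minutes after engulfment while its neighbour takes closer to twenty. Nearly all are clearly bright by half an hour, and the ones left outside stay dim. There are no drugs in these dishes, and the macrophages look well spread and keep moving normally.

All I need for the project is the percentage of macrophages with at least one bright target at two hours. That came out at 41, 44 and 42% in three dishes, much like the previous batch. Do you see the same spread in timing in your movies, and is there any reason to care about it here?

That spread is normal, and there's no reason to care about it for your readout. I don't have movies of my own to compare, but plateaus at twelve and twenty minutes are both in the expected range for macrophages eating apoptotic cells.

Each phagosome matures largely on its own schedule, even within one macrophage. Two neighbours can fuse with lysosomes and acquire proton pumps at different times, and the thymocytes themselves differ in size, labelling and stage of death. It's also hard to see exactly when a phagocytic cup seals, which adds a little apparent variation.

Nearly all your targets are bright by half an hour, so an eight-minute difference has little bearing on a score taken at two hours. Anything swallowed in the last few minutes will still be dim, but that applies to every dish, and a macrophage only needs one bright target to count. With 41, 44 and 42%, agreement with the previous batch and dim targets outside the cells, the assay is behaving well.

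I'd keep the same target ratio, timing and brightness threshold, and go ahead with this batch.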